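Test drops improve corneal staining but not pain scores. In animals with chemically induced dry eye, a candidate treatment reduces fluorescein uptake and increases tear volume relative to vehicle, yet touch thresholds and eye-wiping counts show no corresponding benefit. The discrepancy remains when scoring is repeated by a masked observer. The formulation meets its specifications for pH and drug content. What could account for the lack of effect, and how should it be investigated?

Most likely, the drops heal the surface while the nerves remain sensitized. Chemical injury also damages corneal nerves, which recover more slowly than epithelium. I would consider these causes in order:

1. Sensitization has outlasted the injury. Follow animals for another two to four weeks, and compare early with delayed treatment.
2. The assays cannot show a benefit. Injured corneas can be numb, and strong stimuli can saturate wiping. Confirm that vehicle animals are more sensitive than uninjured controls, and adjust the test day or stimulus if they are not. For example, guinea pigs on continuous benzalkonium chloride and scopolamine can be numb around day 10, so take their baseline at about day 21, once they are hypersensitive. Other models need their own time course.
3. Dosing or testing obscures relief. Drops can sting despite correct pH, and vehicle itself lubricates. Check osmolality and preservatives, add an untreated injured group, and test before dosing and about 30 and 120 minutes afterward, using separate sessions for wiping.

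Start by comparing your existing vehicle and uninjured data. If hypersensitivity is present, give one drop of 0.5% proparacaine and measure spontaneous eye closure and periorbital thresholds within 5 to 15 minutes. Relief points to ongoing corneal input, while persistence suggests a central contribution. Corneal touch only confirms that the anesthetic worked.

If results remain unclear, add systemic gabapentin as a comparator, checking for sedation, and stain corneas for beta III tubulin. If the comparator works and longer treatment does not, the candidate probably repairs the surface without relieving pain.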